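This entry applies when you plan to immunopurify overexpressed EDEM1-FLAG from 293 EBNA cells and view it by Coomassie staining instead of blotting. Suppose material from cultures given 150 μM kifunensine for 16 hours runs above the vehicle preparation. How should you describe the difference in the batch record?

Writing "retained mannose" could miss a second change, since EDEM1 treated this way can remain slower without its N-glycans.

1. Denature both eluates and incubate each with and without PNGase F, which removes N-glycans.
2. Load similar amounts on one gel, with digests adjacent, so small gaps show.
3. If they differ, digest longer, because leftover glycans can mislead.
4. Record an N-glycan shift if the bands align. If complete digestion leaves a gap, record an additional, unidentified contributor, with an uncleaved signal sequence as only one candidate.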